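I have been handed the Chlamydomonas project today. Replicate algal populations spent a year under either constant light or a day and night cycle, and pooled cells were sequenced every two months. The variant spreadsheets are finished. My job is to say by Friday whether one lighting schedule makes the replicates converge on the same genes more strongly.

My score will be shared genes over total distinct genes, so private mutations glimpsed just once will drag it down. A schedule with more of those could look less convergent for that reason alone. I can't rely on a frequency floor, which blips can cross, or on subtracting the tiny random overlap. I'll count detections per mutation in each population before grouping by gene, then report the comparison using everything and using only mutations seen at least twice. If the gap fades and the lower-scoring schedule had more blips, they probably explain it.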